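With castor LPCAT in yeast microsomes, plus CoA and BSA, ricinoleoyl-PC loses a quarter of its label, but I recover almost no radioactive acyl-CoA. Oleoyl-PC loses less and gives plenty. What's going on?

Most likely the LPCAT is making ricinoleoyl-CoA, which yeast thioesterases then hydrolyse. They attack it faster than oleoyl-CoA, and BSA protects oleoyl-CoA but barely protects ricinoleoyl-CoA. Run the organic phase on TLC beside a ricinoleic acid standard, and count every fraction, including washes and the interface. Where the missing quarter turns up separates these possibilities:

1. Free ricinoleic acid is the expected result. It runs well below ordinary fatty acids, so it is easily missed. Excess cold oleoyl-CoA will not prevent the hydrolysis. To check that release goes through CoA, add the scavenger DTNB in excess over free thiols, since merely omitting CoA leaves any added acyl-CoA to regenerate it. If release continues, suspect a phospholipase and compare vector microsomes.

2. Label in washes or at the interface indicates poor recovery. Ricinoleoyl-CoA is more polar than oleoyl-CoA, so it can escape a butanol extraction or C18 cleanup, and either can precipitate with BSA. Count the crude aqueous phase, re-extract the interface, and check recovery by spiking ricinoleoyl-CoA into a stopped reaction.

3. Label in TAG or other phospholipids means that yeast acyltransferases have used the product. Shorter incubations should reduce this.

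For both substrates, report transfer as acyl-CoA plus free acid, minus the vector control, and check it against CoA-dependent loss from PC. Acyl-CoA counts alone could make the better substrate look like the worse one. If you need intact ricinoleoyl-CoA, recover the free acid and convert it separately, chemically or with an acyl-CoA synthetase, on a small scale first.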